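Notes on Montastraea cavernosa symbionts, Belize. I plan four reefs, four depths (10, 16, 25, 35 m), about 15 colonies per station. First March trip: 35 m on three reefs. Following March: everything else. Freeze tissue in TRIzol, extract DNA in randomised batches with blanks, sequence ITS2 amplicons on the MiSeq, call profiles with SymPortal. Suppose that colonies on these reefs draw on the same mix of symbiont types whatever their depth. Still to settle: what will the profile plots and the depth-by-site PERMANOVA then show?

Your signal starts as symbionts in the colony, and three of the four deepest stations are sampled a year early. Any change between years could therefore look like depth. It would take turnover of dominant types in a fair share of colonies, though, and adult M. cavernosa generally keeps its Cladocopium partners for years. Sampling in March both times removes season. Severe bleaching between trips is the main exception, so check the heat-stress record.

Next the cells go into TRIzol, where the early samples wait an extra year. Some DNA may fragment, stay in unbroken cells or be left behind during phase separation, since it partitions to the interphase and organic layer. Those losses mostly reduce yield. To change the profiles, they would have to favour particular closely related symbionts, which is unlikely for frozen material and a short amplicon. Randomised batches spread extraction effects across depths.

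PCR then weights types by copy number and amplification efficiency, and SymPortal groups recurring variants into profiles, leaving rare ones unassigned. That can distort proportions or split a type, but it acts alike at every depth when samples are processed together.

You should therefore see the same dominant profiles in similar proportions at all four depths, with colony-to-colony scatter. PERMANOVA should give a small, nonsignificant depth term and no convincing interaction, although site may matter if the reefs differ. The fourth reef's 35 m station, collected on the second trip, gives you a useful check: it should resemble its shallower neighbours, just as the early deep stations resemble theirs.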